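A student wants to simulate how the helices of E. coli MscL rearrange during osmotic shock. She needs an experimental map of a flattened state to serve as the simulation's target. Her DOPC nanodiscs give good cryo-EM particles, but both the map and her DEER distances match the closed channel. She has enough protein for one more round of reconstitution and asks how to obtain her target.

**1. What would most people try first?**
They would choose short DMPC to match a flattened channel. However, bulk thickness can mislead in nanodiscs, where DMPC leaves MscL closed.

**2. What should she do instead?**
She should assemble with long, saturated DSPC at room temperature, far below its 55 °C melting point. This favors expansion, possibly because sparse lipids stretch across the disc.

**3. When should she start imaging?**
She should wait until DEER reproducibly departs further from closed-state predictions than her DOPC sample does. The resulting target will probably be only partly open.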